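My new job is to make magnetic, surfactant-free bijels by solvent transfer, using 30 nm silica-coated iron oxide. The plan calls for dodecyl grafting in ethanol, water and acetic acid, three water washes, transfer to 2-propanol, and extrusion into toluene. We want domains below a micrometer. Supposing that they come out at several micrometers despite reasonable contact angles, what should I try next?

My instinct would be to add more silane. Yet this route contains a setting that nobody chooses, namely the condition of the water that the particles last sit in. Such a setting can follow a surface through a solvent exchange, and a measurement on a dried sample may scarcely register it.

My particles have a silica exterior, so plain grafted silica is my best guide. It remains near pH 3 after three washes, and gives roughly tenfold finer domains when taken from pH 8 instead, with little change in contact angle. I would have guessed that extra charge hinders adsorption and coarsens the network. With no proven mechanism, I can only suspect that coated particles behave similarly, but regrafting alone could waste several batches.

I will therefore reserve some washed particles in water and try pH first. I'll bring aliquots to measured values of 7 and 8 with 0.1 M NaOH, keeping well short of 10 to protect the shell, then exchange them twice into 2-propanol. After checking for aggregation, I'll cast them beside an untreated aliquot. If the suspicion is right, confocal imaging should show finer domains from particles raised to pH 7–8 before transfer.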